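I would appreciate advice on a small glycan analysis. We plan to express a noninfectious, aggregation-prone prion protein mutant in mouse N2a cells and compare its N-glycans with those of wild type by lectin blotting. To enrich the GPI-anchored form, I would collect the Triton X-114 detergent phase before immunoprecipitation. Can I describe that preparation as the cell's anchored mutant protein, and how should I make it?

A native detergent phase may give you a selective sample. In N2a cells, some anchored, aggregation-prone prion mutants leave a considerable minority behind in the aqueous phase, whereas little wild type stays there. That behaviour does not show that the remainder lacks anchors. Blot both phases of a small aliquot, and if yours splits, treat mutant and wild type alike as follows.

Add 120 µL of 6 M guanidine hydrochloride to 120 µL of lysate in 2% Triton X-114. After 45 minutes at room temperature, add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer. Warm to 37°C and separate. Mutants of this kind now collect almost wholly in the detergent. Discard the aqueous phase, accepting the loss of what it still holds. Bring the approximately 50 µL of detergent to 600 µL with 550 µL of 0.1% buffer, and leave it on ice until clear.

You still need to verify anchorage. The newly recovered molecules might have had anchors hidden inside aggregates, but they might instead be unanchored chains made hydrophobic by unfolding. Use parallel preparations for incubation with and without 8 U phosphatidylinositol-specific phospholipase C (PIPLC), allowing 2.5 hours at room temperature. Always use the washed material. Adding enzyme to the earlier mixture, at about 0.5 M guanidine, gives no detectable shift.

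Separate these samples again and immunoblot. PIPLC should deplete anchored protein from the detergent, and a slightly slower band in the aqueous phase supports that reading. Expect much of the depleted signal to go unrecovered, which prevents you from calculating what proportion was anchored. Reprobe for an endogenous anchored protein, and if both stay put, wash again or use new enzyme.

Once you see release, take the undigested, washed preparation forward for glycan analysis and describe it as detergent-enriched mutant containing GPI-anchored protein.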